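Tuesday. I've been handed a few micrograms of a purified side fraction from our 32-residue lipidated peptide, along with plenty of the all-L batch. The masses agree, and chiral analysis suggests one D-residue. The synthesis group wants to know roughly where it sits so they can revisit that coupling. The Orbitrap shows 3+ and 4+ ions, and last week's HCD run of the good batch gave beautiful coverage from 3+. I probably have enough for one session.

I'm tempted by 3+, since less mobile protons might preserve stereochemical differences. But it can give full coverage and still hide the site, so I'll isolate 4+. The evidence covers just one similar peptide; I'll check with a known central epimer if available.

I'll take twenty spectra of each sample at 20% energy, normalise to total matched intensity and subtract the reference. The strongest significant y(n)²⁺ gain suggests residue 32 − n or 31 − n, reported within a three-residue window. A flat result won't exclude inversion, especially near the ends.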